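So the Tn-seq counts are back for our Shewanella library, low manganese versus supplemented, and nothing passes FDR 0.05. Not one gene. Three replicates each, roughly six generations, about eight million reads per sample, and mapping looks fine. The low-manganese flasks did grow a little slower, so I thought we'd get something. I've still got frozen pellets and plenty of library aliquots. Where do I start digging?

My best bet is too little selection. Over six generations, a mutant with a 10% growth defect drops only about 1.5-fold, and stored manganese may cushion the first few doublings.

Before regrowing, check replicate clustering and the p-value histogram, and rank genes by fold change, pooling insertions and trimming gene ends. If replicates agree and metal transporters shift modestly, selection was weak. If replicates scatter or lose different insertions, suspect a bottleneck or PCR jackpots. Remaking libraries from the pellets with more DNA helps only the latter, and deeper sequencing is unlikely to help.

For a repeat, predeplete the cells, find conditions that slow growth by 20 to 30% and are rescued by manganese, and passage both arms for 15 to 20 generations. Carry at least 100 cells per mutant through each transfer, and keep a time-zero sample.

Check your iron supplement too, since even 1 µM can rescue some manganese-sensitive mutants. That's uncertain in Shewanella, so pilot minimal versus usual iron, with and without manganese, ideally including a sensitive mutant, as wild type alone won't reveal masking.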